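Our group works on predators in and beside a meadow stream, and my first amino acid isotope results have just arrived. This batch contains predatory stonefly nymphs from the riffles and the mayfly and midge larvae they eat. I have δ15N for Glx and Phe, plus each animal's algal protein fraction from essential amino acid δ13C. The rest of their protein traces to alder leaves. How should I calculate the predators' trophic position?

The standard equation suits this batch. Stream predator data need an extra term when the animals are spiders, which seem to add about 1.9‰ to the Glx−Phe difference instead of 7.6‰ and so score about 0.75 too low. Yours are stoneflies eating insect larvae, so there is no spider step in the chain.

Use each animal's algal fraction, f, to find its baseline, β = 3.4f − 8.4(1 − f). Then apply the same formula to predators and prey:

TP = 1 + (δ15N_Glx − δ15N_Phe − β)/7.64

Spend your effort on f, since an error of 0.1 changes the answer by roughly 0.15. Protein from alder counts as terrestrial even when it is eaten underwater. Let the larvae take whatever positions their data give, because omnivory and microbial feeding can lift them above 2.

For intervals, combine errors in f and the measurements with standard deviations of 0.6‰ for enrichment, 0.9‰ for algal β and 1.6‰ for plant β. Finally, check that the stoneflies sit roughly one level above their diet-weighted prey.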